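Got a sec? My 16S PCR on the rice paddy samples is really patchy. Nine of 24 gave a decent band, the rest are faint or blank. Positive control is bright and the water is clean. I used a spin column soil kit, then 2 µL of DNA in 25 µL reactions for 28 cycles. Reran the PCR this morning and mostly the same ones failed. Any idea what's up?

My best bet is humic inhibitors coming through the column, which is common with paddy soil. The same samples failing twice points to the extracts, and your controls show the PCR itself works.

Take three or four failures and one good sample, and run each neat, at 1:10 and at 1:50. Also run each neat failure with positive control DNA mixed in, using the same amount as in your control tube. If dilution brings up a band or the extract suppresses the control, it's inhibition. Brown or yellow eluates are another clue, though clear ones can inhibit too.

In that case, use the best dilution across the set and add BSA at about 0.4 µg/µL final. Put any stubborn extracts through an inhibitor removal column or a magnetic bead cleanup, or try an inhibitor tolerant polymerase.

If the added control amplifies and dilution only weakens the bands, you probably have too little DNA. Check by Qubit, since humics inflate NanoDrop readings, and aim for 1 to 10 ng per reaction, going to 30 to 32 cycles if needed. If you have to extract again, spin the soil down and remove the water before weighing, because wet paddy mud holds much less soil than it seems.

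For sequencing, keep the final cycle number the same for all 24 and include your extraction blank.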